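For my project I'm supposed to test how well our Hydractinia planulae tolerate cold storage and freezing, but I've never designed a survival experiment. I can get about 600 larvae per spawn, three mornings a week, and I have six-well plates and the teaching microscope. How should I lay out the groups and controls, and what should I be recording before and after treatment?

Start with cold storage, then use what you learn for a small freezing trial. Repeat each on at least three spawns, since those are your independent replicates.

1. Use planulae of one age, about three days old, with 20 per well in 5 mL of filtered seawater. Three wells per group allows nine groups per spawn, with spares.
2. For cold storage, compare your normal culture temperature, 10 °C and 4 °C for one, three and seven days. Use a separate plate for each combination.
3. For freezing, first test cryoprotectant alone, perhaps 5, 10 and 15% DMSO for 15 minutes, added and removed stepwise. Then compare untreated, handling-only, cryoprotectant-only and frozen groups. Try straws or cryovials cooled at about 1 °C per minute and thawed quickly. Low initial survival is normal.
4. Beforehand, record parents, age, exact counts, salinity and actual temperatures, and take photographs.
5. At 1, 24 and 48 hours after rewarming, count crawling, intact but still, damaged and missing larvae, always against the starting number.
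6. Finally, induce metamorphosis with your lab's caesium chloride protocol and count primary polyps.

Practise transfers first, because planulae stick to plastic, and prod still ones gently before calling them dead. If control survival falls below about 80 to 90%, fix the handling before continuing.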